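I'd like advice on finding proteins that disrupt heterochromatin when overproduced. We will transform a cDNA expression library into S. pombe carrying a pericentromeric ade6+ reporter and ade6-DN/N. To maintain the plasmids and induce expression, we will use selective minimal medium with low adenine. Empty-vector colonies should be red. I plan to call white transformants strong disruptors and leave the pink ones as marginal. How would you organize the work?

A quick sort into white and pink could label complete disruptors as marginal and promote clones that leave much heterochromatin intact. With otr1R(SphI)::ade6+ on low-adenine YES after four days at 30 °C, total loss of H3K9 methylation gives pink in ade6-DN/N cells and a paler color in ade6-m210 cells. Your medium is different, and results also vary between laboratories, so find out what total loss looks like on your plates.

First, put empty vector into the parent, a clr4∆ derivative with the same reporter and allele, and a native ade6+ strain. Grow them together on the screening medium, at the temperature and for the time you will use for the library. This plate matters more than any later step.

Second, set the picking rule. When clr4∆ is distinctly pinker than the ade6+ strain, take transformants resembling it and bank whiter ones separately, as these may reveal other silencing factors. When the two look alike, take everything pale.

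Third, restreak beside the controls and check general growth with ample adenine. Begin with healthy clones without discarding sick ones. Avoid ranking by vigor without adenine, where even chaperone mutants that retain subtelomeric heterochromatin can beat clr4∆.

Fourth, recover each plasmid, retransform the parent, and measure reporter RNA by RT-qPCR. Sequence the inserts to exclude ade6 itself. Pink alone is not proof, and white can arise from shutting off a pigment gene.

Fifth, classify confirmed clones against clr4∆ and an RNAi mutant. General loss strongly raises tlh and cenH RNA, whereas RNAi mutants usually keep both silent, with occasional tlh expression. Follow with H3K9me2 ChIP at dg and tlh, normalized to act1. RNAi mutants retain roughly a third to half of the normal dg signal and keep the tlh mark.

Reserve the description "complete disruptor" for clones that bring both ChIP signals down to background.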